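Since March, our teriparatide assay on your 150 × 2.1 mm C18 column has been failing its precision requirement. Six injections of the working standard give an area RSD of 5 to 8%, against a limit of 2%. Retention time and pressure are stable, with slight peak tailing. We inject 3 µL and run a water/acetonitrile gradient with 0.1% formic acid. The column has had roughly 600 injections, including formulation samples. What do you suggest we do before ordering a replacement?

We suggest checking for adsorption in the sample vial first, followed by the autosampler. With stable retention and pressure, the column is a less likely cause.

Start by plotting the failing areas in injection order, then make six 3 µL injections of a well-behaved compound such as caffeine.

If caffeine passes and teriparatide areas fall or scatter, suspect peptide loss to surfaces. Prepare fresh standard in low-binding polypropylene, using acidified diluent with 10 to 20% acetonitrile if your method and starting gradient allow. Check whether vials, diluent or instrument parts changed in March.

If caffeine also fails, purge the metering device, slow the draw speed and inspect the needle seat and rotor seal. An error of just 0.15 µL is 5% of your injection. Better precision with 10 µL of a proportionally diluted standard would support this diagnosis. With MS detection, check spray stability too.

If teriparatide areas rise and then level off, active surfaces are being conditioned, so add three to five priming injections. Also confirm that the tail is integrated consistently and a following blank is clean.

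Should the problem persist, flush formulation residues to waste with 20 column volumes each of 10% and 90% acetonitrile, then re-equilibrate. A replacement is justified if this column still fails while another passes with the same standard and instrument.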